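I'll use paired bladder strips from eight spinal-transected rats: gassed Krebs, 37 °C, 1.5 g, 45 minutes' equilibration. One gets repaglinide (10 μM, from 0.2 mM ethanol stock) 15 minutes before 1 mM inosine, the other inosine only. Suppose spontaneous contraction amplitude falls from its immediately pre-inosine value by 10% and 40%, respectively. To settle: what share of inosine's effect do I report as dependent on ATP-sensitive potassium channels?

The usual calculation would give (40 − 10)/40, or 75%, but it assumes that your strips differ only in channel blockade. That approach was built around potent blockers added from concentrated stocks, leaving healthy muscle in roughly 0.1% solvent. Your stock is only twenty times the final concentration, so the repaglinide bath will contain 5% ethanol, about 0.85 M, while its partner contains none.

That is ample to disturb calcium entry, membrane excitability and contraction, and it will probably depress spontaneous activity substantially. Normalizing to the pre-inosine amplitude won't rescue the comparison, because an already suppressed strip may have little inosine-sensitive activity left to lose. Ethanol could plausibly produce the entire 30-point difference.

A smaller concern is that repaglinide was developed for pancreatic channels containing SUR1, whereas detrusor channels mainly contain SUR2B. At 10 μM it should block those too, so inadequate blockade is unlikely to be your problem, although a second blocker would strengthen the attribution.

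You can't report any share as channel-dependent from this design. Make a stock of about 10 mM in ethanol or DMSO, confirm that it dissolves, and dilute it 1:1,000. Give the paired strip the same 0.1% vehicle for the same 15 minutes, and record amplitude before and after pretreatment to check that baseline activity remains comparable. Simply adding 5% ethanol to the control would leave you comparing two impaired strips. If the falls are still 10% and 40% with dilute, matched vehicle, you can report about 75% of the response as repaglinide-sensitive, consistent with involvement of ATP-sensitive potassium channels.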